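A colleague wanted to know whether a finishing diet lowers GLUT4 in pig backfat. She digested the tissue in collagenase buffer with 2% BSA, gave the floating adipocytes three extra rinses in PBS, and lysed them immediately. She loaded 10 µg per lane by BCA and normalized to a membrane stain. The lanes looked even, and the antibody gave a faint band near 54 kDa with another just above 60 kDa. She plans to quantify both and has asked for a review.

Repeat the isolation with no BSA in any solution, including the collagenase digest. Rinsing does not reliably remove albumin, and fat cells hold so little protein that a trace matters: 5 µL of her buffer contains 100 µg.

Both BCA and the membrane stain count that albumin as pig protein, so even lanes offer no reassurance. If it makes up half the measured protein, she has loaded only 5 µg from the cells, and normalized GLUT4 reads about half its true value. The upper band should stay out of the analysis, because antibodies can stick to albumin at 60–65 kDa.

She should shake minced backfat in albumin-free buffer with 0.05% collagenase I for 45–60 minutes at 37°C, filter through 250 µm nylon, and wash three times before lysis. Evidence that yield holds up without BSA is thin, so she should prepare one piece of tissue both ways, compare cell recovery, and probe for BSA. An upper band that comes and goes with albumin should not be called GLUT4.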